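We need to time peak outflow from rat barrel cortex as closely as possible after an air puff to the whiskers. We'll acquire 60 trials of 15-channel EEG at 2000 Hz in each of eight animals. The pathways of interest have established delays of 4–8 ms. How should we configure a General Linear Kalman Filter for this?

You need fast tracking from finely sampled data, and those demands pull against each other. Finer sampling takes more coefficients to span a given delay, and a fast tracker with many coefficients starts fitting noise.

Joint fitting across trials offers the speed, but you would need sixteen lags. With customary constants near 0.02, false links can swamp barrel cortex's lead despite an excellent fit, leaving no trustworthy peak to time. Averaging single-trial connectivity finds the driver, but late.

Because you know your delays, fit jointly after reducing the rate. Apply an antialiasing filter, downsample to 500 Hz, use four lags, and start both constants at 0.02–0.05. Going much lower risks losing brief interactions. Before trusting the timing, check that barrel cortex's outflow beats the runner-up's, with a 95% bootstrap interval across rats above zero. Single-trial fits at 2000 Hz should name the same driver, peaking somewhat later.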